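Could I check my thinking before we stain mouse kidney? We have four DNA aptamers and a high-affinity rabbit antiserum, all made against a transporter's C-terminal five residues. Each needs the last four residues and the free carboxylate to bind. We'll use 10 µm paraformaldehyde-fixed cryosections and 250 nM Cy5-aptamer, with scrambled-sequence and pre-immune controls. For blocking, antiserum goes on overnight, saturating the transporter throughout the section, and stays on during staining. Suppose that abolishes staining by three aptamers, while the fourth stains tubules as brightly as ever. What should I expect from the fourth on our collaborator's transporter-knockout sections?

The tempting interpretation is that the fourth aptamer recognises a part of the transporter that the antiserum leaves uncovered. Your mapping leaves essentially no room for that. Every reagent needs the same four residues and terminal carboxylate, and an antibody gripping such a small structure buries what the aptamer would have to touch. They cannot plausibly occupy one tail together.

Could the fourth simply win the competition? A small aptamer can reach places that IgG reaches slowly, but you specify saturation throughout the section. Even a very tight aptamer must wait for bound antibody to leave, then compete with the free antibody still present. Some exchange is conceivable, but completely undiminished brightness against a preloaded, high-affinity antiserum would be surprising.

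The antiserum also brings nucleases and DNA-binding proteins into the staining drop. These could destroy or sequester three aptamers while sparing a more compactly folded fourth, so the disappearance of those three is somewhat weaker proof of specificity than it looks. It does not rescue the fourth, however, because surviving in serum would not give it access to an occupied epitope.

That leaves binding to something else in the tubules. Fixed kidney offers many surfaces for a particular DNA fold or its Cy5 label, and a clean scrambled control would not exclude this, since scrambling changes the fold. Tubular autofluorescence is an unlikely explanation when sections with the other three go dark, and it would not depend on the transporter anyway. The fourth may bind the peptide perfectly well while nearly all its tissue signal comes from elsewhere.

Expect it to stain the knockout tubules about as brightly as wild type, in much the same pattern. I am quite sure of that, with a small risk that losing the transporter changes the tubules enough to alter the abundance of whatever it really binds.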